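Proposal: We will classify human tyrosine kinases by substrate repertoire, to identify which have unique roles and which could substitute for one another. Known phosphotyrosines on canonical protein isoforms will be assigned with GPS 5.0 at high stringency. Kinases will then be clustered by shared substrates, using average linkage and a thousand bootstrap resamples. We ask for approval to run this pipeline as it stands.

Review: Similarity will be measured after a selection step that can itself create similarity. If several judges have the same first choices but different later ones, recording only their first choices makes them seem interchangeable.

The judges here are kinase models, and their first choices may be the best-studied sites, although this account remains unproven. The tree would exaggerate redundancy, and its most exciting branches, joining unrelated enzymes, would be the least trustworthy. Bootstrapping the same assignments would not expose the problem.

GPS 5.0 tyrosine kinases are known to overlap more as the false-positive rate is reduced from 15% to 4%, with just such distant pairings, so please revise before running. Build the classification at 15%, 9% and 4%, marking pairs that share half or more of their combined sites and noting whether they follow families. At 4%, test whether sites listed by more databases are assigned more kinases, and whether cross-family clusters dissolve when the most connected sites are removed. Base the main tree on the least overlapping cutoff with acceptable coverage, probably 15%, and describe persistent clusters as groups that this predictor cannot distinguish.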